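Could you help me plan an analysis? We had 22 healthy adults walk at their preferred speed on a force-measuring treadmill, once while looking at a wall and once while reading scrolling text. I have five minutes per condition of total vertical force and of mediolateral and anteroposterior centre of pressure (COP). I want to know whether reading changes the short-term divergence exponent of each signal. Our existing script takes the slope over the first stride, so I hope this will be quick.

That script would give you three slopes describing different parts of three curves. The rapid rise in log divergence lasts about 0.5–0.75 stride for vertical force, about 1.5–2 strides for mediolateral COP, and longer still for anteroposterior COP. A one-stride fit therefore mixes plateau into the force exponent and covers only part of either COP rise. Waveform period will not give you the right window, since anteroposterior COP repeats every step yet levels off last. I would let each curve's height set its window.

1. Take 150 unfiltered strides from every trial and spline-resample to 200 points per stride.
2. Delay-embed each signal, using its own first mutual information minimum as the delay. Check the dimension with false nearest neighbours; five is typical.
3. Match every embedded point to its nearest neighbour from another cycle. Calculate y(t), the mean natural log of their separation t strides later.
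4. Plot each curve until it flattens, giving anteroposterior COP the most room.
5. Calculate R = max(y) − y(0). Fit a line from the first crossing of y(0) + 0.1R to the first crossing of y(0) + 0.9R. Its slope is your exponent per stride.
6. Draw the fits on the curves to confirm that they cover the rapid rise. Fluctuations make endpoints matter, so see whether any reading effect survives modest changes in thresholds and curve length.
7. Test walking speed as a covariate, because it can mask condition effects, particularly in the vertical and anteroposterior exponents.

The timings are visual estimates from limited evidence, so check them against your plots. This rule gives consistency, but it has not been shown to be more reliable than a fixed window, and it is unsuitable if a long, slow rise supplies most of the height. Report your one-stride slopes too, for comparison with published values.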